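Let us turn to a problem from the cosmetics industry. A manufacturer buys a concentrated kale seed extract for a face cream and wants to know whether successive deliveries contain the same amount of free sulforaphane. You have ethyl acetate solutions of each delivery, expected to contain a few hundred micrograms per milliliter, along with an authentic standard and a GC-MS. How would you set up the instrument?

Many of you will remember that sulforaphane is heat sensitive, turn down the injector and let the oven run up to 280 °C as usual. But damage depends on time as well as temperature, and the molecule spends nearly its whole journey in the column. It can fall apart there however gently you inject it.

So stop the ramp at 150 °C, wait until the entire sulforaphane peak is out, and heat further only afterward. Brief heat is tolerable. Injecting at 225 °C with a 20:1 split sacrifices less than one percent, and the transfer line can remain at 250–290 °C. Do keep that split, because splitless injection can cost about a fifth.

Now, how would you recognize trouble? The product, 3-butenyl isothiocyanate, also occurs naturally in brassicas, so test the pure standard. Display m/z 113 for the whole chromatogram. Product made in the column smears into a hump just ahead of sulforaphane, while its usual early position may look reassuringly clean.

We have little evidence on how much different columns lose. Before adopting a quicker program, check its hump and its response relative to an internal standard against the 150 °C hold.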